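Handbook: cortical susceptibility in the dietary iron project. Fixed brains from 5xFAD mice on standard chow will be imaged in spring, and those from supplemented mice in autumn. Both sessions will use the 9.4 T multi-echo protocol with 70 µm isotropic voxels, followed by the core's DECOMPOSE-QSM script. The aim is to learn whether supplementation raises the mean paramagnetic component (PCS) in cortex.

Compare the two diets directly, with no resolution adjustment.

1. Confirm 70 µm in the headers. Downsampling and reprocessing fixed amyloid cortex raises PCS and lowers diamagnetic magnitude, so unequal voxels can imitate extra iron. These sessions share one size.
2. Run the script unchanged on every brain, so that processing is also shared.
3. Average over the same cortical regions, omitting large vessels and artifacts, which distort means.
4. Test the diet difference as usual. Since iron is not the only contributor to PCS, report it as a change in paramagnetic susceptibility.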